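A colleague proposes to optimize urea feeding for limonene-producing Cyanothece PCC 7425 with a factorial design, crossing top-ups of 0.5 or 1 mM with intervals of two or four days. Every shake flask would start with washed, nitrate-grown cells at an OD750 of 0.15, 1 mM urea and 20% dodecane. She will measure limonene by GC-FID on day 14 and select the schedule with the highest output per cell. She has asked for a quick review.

The winning schedule would be chosen from cultures that had all been held back before their first top-up. When this strain starts dilute on urea, dodecane present from inoculation reduces growth and recovered limonene. Experience with nitrate gives no warning, since growth there is almost unchanged by the overlay. Treating every flask alike does not remove the loss, and expressing output per cell can conceal it.

The factorial layout can stay, and so can the doses, which are all below the 2 mM level beyond which a single addition lowers biomass. Start the flasks without solvent, then add 20% (v/v) dodecane to all of them at 72 hours, regardless of feeding schedule. Score each by the total limonene in its overlay divided by its culture volume.

She should expect an improvement that still leaves her at or below about half the yield on nitrate, so a gap of that size would not by itself show underfeeding. I recommend going ahead once the overlay is moved to day 3 and the response is changed to limonene per litre.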